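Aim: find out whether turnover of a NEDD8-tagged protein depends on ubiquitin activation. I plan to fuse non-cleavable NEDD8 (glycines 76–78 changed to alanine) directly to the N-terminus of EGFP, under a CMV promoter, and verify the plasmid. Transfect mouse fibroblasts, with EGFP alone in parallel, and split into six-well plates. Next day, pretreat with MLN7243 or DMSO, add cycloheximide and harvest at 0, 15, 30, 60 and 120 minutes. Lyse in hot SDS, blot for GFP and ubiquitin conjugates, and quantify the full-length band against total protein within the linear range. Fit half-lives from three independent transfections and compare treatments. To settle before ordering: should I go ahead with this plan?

Loss of the full-length band has to represent degradation for this chase to work. Residual cleavage at the NEDD8 junction would also remove that band, and could look like turnover that ignores MLN7243. However, your substitutions target the processing site and the adjacent glycines, and appreciable cleavage would leave stable, EGFP-sized material on the GFP blot. The EGFP-only lanes show where it would run, and hot SDS limits processing after lysis.

Pretreatment could leave the inhibited cells with more fusion protein at the start of the chase. Fitting each arm's decay from its own starting level handles that, provided the signal is linear, which you have specified. Splitting each transfection across wells gives both arms the same plasmid delivery, and total protein should change little over two hours.

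Unchanged turnover would be uninformative if the drug had failed, but the conjugate blot tests its action in the same lysates. Conversely, MLN7243 can inhibit NEDD8 activation at higher concentrations. Your fusion has no free NEDD8 C-terminus to activate, though, and any resulting loss of cullin ligase activity would still point to a ubiquitin-dependent route. Stabilisation would not prove that the fusion itself is ubiquitinated, but your question only concerns dependence on ubiquitin activation.

Finally, two hours may be too short to assign a half-life to EGFP or a strongly stabilised fusion. A lower bound still answers the question if the DMSO arm decays clearly, and longer exposure to both inhibitors would add toxicity.

I would go ahead as planned. I am fairly confident that the main risks of a misleading result, junction cleavage and ineffective inhibition, would be visible on the blots you already intend to run.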